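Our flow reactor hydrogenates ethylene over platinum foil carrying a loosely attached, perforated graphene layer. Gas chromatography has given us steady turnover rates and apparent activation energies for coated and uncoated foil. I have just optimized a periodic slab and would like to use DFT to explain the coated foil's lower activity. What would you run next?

Most people would freeze the graphene, but that prevents lifting and assumes a lateral position you don't know. Position can change individual barriers by about 0.7 eV.

Instead, run the pathway once fully relaxed and once with only the graphene atoms' x and y fixed at their initial values. Include hydrogen and ethylene entry through the holes, and ethane escape. Solve a kinetic model for each, keeping their energies apart, and scale forward and reverse constants together to find what controls turnover. Trust shared conclusions and quote ranges otherwise.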